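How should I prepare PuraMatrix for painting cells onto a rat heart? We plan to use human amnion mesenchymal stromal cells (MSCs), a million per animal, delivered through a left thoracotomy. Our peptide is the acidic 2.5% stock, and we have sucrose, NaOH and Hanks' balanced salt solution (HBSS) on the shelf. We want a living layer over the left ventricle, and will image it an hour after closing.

Best answer: Your carrier has to arrive as a liquid and become a coat afterwards, so ask of each addition whether it will start the setting. With self-assembling materials, a change made for the cells' comfort can also be the trigger. Assembly that finishes in the tube probably leaves lumps which cannot knit together on tissue.

The tempting addition here is NaOH. At pH 7 this peptide forms compact aggregates, and more cells die within ten minutes, probably because of them. Sonicating the aggregates rescues viability and even gives something that sticks to a slide, but it is nearly gone from a beating heart in an hour. You would have almost nothing to image.

So leave the peptide acidic. Amnion MSCs happen to tolerate the final pH of 4–5 for an hour, and body fluids presumably neutralize the coat. Control the concentration instead, at 0.8–1.0%, because weaker gels hold poorly and 1.2% harms cells.

Sonicate the untouched stock to thin it. Take 26 µL and make it up to 40 µL with concentrated sucrose, for about 10% sucrose. Suspend the cells in 40 µL HBSS. When the ventricle is in view, gently pipette the two together and spread the mixture drop by drop.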